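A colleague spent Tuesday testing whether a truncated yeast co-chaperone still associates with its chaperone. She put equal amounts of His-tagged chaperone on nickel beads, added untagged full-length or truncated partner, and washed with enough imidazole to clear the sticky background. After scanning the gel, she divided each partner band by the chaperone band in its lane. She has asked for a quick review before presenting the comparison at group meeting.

The amount of tagged protein surviving imidazole washes can increase when a partner binds. Should full-length partner double chaperone retention while the truncation does nothing, her division would flatter the truncation twofold. She should instead subtract each partner's recovery on chaperone-free beads, then divide truncated by full-length at the same dose and chaperone input. Chaperone recovery belongs in its own panel, beside a chaperone-only sample. Her original normalization becomes defensible only if replicates show that adding either partner leaves that recovery unchanged.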